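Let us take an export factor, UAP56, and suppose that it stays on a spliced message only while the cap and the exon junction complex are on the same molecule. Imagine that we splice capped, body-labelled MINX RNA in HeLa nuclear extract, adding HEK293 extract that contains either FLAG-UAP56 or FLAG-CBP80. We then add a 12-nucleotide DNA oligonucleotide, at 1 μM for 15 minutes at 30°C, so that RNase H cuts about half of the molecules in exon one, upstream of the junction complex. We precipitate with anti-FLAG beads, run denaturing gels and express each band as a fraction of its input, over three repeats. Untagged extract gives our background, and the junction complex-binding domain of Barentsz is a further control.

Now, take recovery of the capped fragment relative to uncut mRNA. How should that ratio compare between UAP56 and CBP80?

Cutting upstream of the junction complex leaves a capped fragment without that complex and a downstream fragment without a cap. CBP80 needs only the cap, so it should recover the capped fragment and uncut mRNA with similar efficiency. Under the stated supposition, UAP56 leaves both fragments but remains on uncut molecules, which provide an internal reference.

One concern is that proteins might hold the two pieces together after cleavage, allowing UAP56 to recover the capped fragment indirectly. To erase the difference, most cut molecules would have to stay bridged and retain UAP56 through incubation and washing, contrary to the premise. Barentsz tests for this, since it should recover the downstream fragment but little of the capped one.

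The short fragment also carries less label, and some may come from unspliced RNA. Dividing by input cancels the labelling difference. Fragments from unspliced RNA still bind CBP80, and would only lower UAP56 recovery further.

The ratio should therefore be much lower for UAP56 than for CBP80. After background subtraction, it should approach zero for UAP56 and be roughly one for CBP80, provided that uncut mRNA is recovered clearly above background with both.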